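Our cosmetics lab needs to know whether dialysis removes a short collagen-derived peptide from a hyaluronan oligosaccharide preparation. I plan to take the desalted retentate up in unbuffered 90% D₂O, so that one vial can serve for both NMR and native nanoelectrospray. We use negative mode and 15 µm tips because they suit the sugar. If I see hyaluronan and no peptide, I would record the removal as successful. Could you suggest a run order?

Begin by setting aside some retentate in H₂O, before any heavy water goes in. Negative-mode spraying of unbuffered D₂O through wide tips hides many peptides and proteins, even abundant ones, so failed dialysis could look successful. This happens in peptide/RNA mixtures, where the RNA stays visible. Neutral dextran is also largely spared, but that does not establish how hyaluronan behaves, and a strong sugar signal cannot vouch for the peptide.

Run undialysed material in H₂O first, to locate the peptide's peaks. Then run the H₂O retentate and search for the same peaks. Positive mode is also suitable for this search, and is the one to choose if only the deuterated vial remains.

Should you want to interpret the negative-mode D₂O spectrum too, prepare undialysed material in both solvents, holding concentration, buffer conditions, tip size and tuning constant. If the peptide fades far more than its broadened isotope envelope accounts for, the solvent is skewing that measurement.

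Base your record of peptide removal on the H₂O or positive-mode runs.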